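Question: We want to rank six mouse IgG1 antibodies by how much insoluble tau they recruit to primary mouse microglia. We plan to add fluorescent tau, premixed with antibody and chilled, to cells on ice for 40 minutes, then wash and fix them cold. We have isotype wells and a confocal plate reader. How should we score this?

Best answer: You are comparing antibodies by the amount found with cells at one endpoint, which can mislead when groups also remove material at different speeds. Over hours at 37°C, IgG1 that engages Fcγ receptors can leave microglia with less tau staining than control, while effectorless antibody roughly doubles it, probably through poor degradation. Brightness can then rank clearance backwards.

That requires tau to enter cells and be digested. Yours stay cold until fixed, so endocytosis and lysosomal breakdown are effectively stopped, and the signal reports binding.

Simply measure background-subtracted tau fluorescence per cell and divide by the isotype value. The antibody giving the brightest cells recruits the most tau.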